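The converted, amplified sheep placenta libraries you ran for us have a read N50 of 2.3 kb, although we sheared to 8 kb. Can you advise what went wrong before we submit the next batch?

The likeliest explanation is that PCR favoured the shorter molecules, although we need to check the size traces to confirm it. Converted, amplified libraries normally read well below the shear size, but 2.3 kb leaves room for improvement. These are the possibilities, in order:

1. If the size fell during amplification, we should use more input, fewer cycles and longer extensions, and remove fragments below about 3 kb beforehand if yield allows.

2. The DNA may have been degraded or nicked, which is common in placenta collected after delivery. Nicked DNA can look intact until it is denatured for conversion. Repair before ligation helps, but fresh extraction from promptly frozen tissue is better.

3. Conversion or cleanup may have lost long molecules, which calls for gentler mixing and longer bead elutions. If we denatured for enzymatic conversion in the standard 20% formamide at 85°C, we should also test about 67% at 80°C for 10 minutes on a split sample. Extra formamide separates the strands with less heat, probably leaving more long ones intact, though it cannot rescue degraded DNA.

4. If the final library was long but the reads were short, loading favoured small fragments, and size selecting the remaining library may rescue it.

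Please hold the batch and send two representative samples, ideally 1 µg each with most DNA above 20 kb, along with their collection and extraction details. Running them beside intact control DNA will separate sample damage from a problem in our process. If they still run short, native sequencing avoids both conversion and PCR.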